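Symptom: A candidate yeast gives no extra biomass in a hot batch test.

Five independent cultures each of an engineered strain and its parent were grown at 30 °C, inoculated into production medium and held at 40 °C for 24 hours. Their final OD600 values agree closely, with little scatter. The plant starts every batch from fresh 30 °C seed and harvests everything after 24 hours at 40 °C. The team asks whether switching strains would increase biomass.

Assessment: An early tie can mislead when cells must grow hot for many days, because a benefit may emerge only a day or two after warming. That question requires about seven daily passages. Here, however, every batch begins with cool-grown seed and ends at 24 hours, exactly as the test did, so a later advantage would never reach the harvest.

Action: Compare the existing densities with a two-sided Welch's t-test and calculate a confidence interval for the difference. If it excludes a worthwhile gain, keep the parent.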